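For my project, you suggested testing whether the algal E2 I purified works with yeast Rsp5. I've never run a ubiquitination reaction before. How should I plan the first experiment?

Start with Rsp5 autoubiquitination, which needs no substrate, and run a known partner such as yeast Ubc4 or human UbcH5 alongside so that a negative result means something.

Set up 30 µL reactions containing 100 nM E1 (commercial human or yeast is fine), 1 µM E2, 0.5 µM Rsp5 and 50 µM ubiquitin in 50 mM Tris pH 7.5, 50 mM NaCl, 5 mM MgCl2 and 0.2 mM DTT. Include controls lacking E2, Rsp5 or ATP. Assemble on ice from a master mix, take a zero sample, then start with 2 mM neutralized ATP. Incubate at 25 to 30 °C and stop 6 µL samples in reducing SDS buffer at 10, 30 and 60 minutes.

Run a 4 to 20% gel and blot for ubiquitin, keeping the top of the gel. Look for a high molecular weight smear that grows with time and needs all three omitted components. Before concluding that your E2 transfers ubiquitin, repeat with its catalytic cysteine changed to alanine, which should abolish the smear. Omitting E2 removes the protein along with its chemistry, and a truncated HECT ligase can give a smear with an E2 that can't be charged, though Rsp5 may not.

On the day of the first assay, also incubate your E2 with E1, ubiquitin and Mg-ATP for 10 minutes and run it unboiled with and without DTT. A DTT-sensitive band about 8 kDa higher shows that it charges. If it doesn't, try a fresh prep or a plant E1. If it charges but gives no smear, try 5 µM E2. Freeze the E1 in single-use aliquots, as it tolerates thawing poorly.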